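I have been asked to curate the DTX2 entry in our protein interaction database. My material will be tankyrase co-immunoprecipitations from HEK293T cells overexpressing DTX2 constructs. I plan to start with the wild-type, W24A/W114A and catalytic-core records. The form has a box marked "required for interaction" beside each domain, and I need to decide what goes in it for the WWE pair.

A quick tick would wrongly tell readers that DTX2 cannot bind without its WWE domains. The point mutant binds less and the core does not bind, but overexpressed DTX2 lacking just those domains binds tankyrase and monoubiquitylates the fragment.

I need the record for that deletion, residues 176-622, with inputs showing soluble levels comparable to wild type. I must also avoid writing "not involved", because the isolated WWE domains do bind. I will leave the box empty and annotate 176-622 as sufficient for co-immunoprecipitation when overexpressed in HEK293T cells.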